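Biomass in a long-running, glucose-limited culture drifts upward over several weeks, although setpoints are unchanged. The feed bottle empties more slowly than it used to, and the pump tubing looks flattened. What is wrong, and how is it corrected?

The feed tubing has most likely fatigued, so the pump delivers less per revolution and the true dilution rate has fallen below its setpoint. Confirm this by weighing the feed bottle over several hours and dividing the flow by the actual culture volume.

Replace the tubing aseptically, or move an unused length into the pump head, and check that the rollers aren't clamping too hard. Let it bed in for an hour or so, then recalibrate by weight. If flow has fallen a long way, restore it in steps over a day to avoid a glucose overshoot. Allow about five volume changes, and confirm stable biomass and off-gas before calling it steady state.

Slower feed alone doesn't usually raise biomass much in a glucose-limited chemostat, because concentration depends mainly on feed glucose and yield. It can if the culture was previously making ethanol or acetate, or now stores more carbohydrate. Comparing old and new samples for these will tell you, and restoring the flow should reverse either.

If biomass stays high, check evaporation first, since it concentrates the culture more when feed is slow. Effluent weight falling well short of the liquid added points to this, and a colder condenser or humidified air fixes it. Next, compare dry weights in the vessel and fresh effluent. A thinner effluent means the outlet is retaining cells, often by drawing off surface liquid or foam, so withdraw from below the surface under weight or level control. If both checks pass, assay the feed glucose and inspect the culture by microscopy and plating. Restart from frozen stock if you find contamination or a changed population.

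For the next run, use long-life pump tubing such as PharMed or Marprene, choose a bore that lets the pump turn slowly, and leave enough slack to advance it weekly. Keep the feed bottle on a logged balance, and recalculate this run's rates from any bottle records you have, rather than the setpoint.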